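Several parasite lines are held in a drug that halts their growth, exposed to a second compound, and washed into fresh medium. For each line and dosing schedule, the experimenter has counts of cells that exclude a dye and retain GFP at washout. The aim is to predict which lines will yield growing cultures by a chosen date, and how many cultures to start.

Suppose a culture holds N viable-looking cells, each independently having probability q of founding a detectable population by the deadline. Its recovery probability is p = 1 − (1 − q)^N, approximately 1 − exp(−Nq).

Staining measures only N. Arrested cells can retain membranes and GFP while q approaches zero, so a line with larger N can recover less often.

Therefore, measure p directly for each line and schedule as independent washed cultures regrown divided by cultures started, with a binomial interval. For k recoveries, choose n so that P[Binomial(n, p) ≥ k] meets your required confidence.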